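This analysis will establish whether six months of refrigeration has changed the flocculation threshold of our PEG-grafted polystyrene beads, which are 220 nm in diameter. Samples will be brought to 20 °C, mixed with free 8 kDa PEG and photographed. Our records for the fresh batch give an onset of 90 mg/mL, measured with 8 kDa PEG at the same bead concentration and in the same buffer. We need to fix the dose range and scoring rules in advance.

We will center the series on the recorded onset without rescaling it. A large correction is needed when a threshold obtained with 100 kDa PEG is used to predict one for 2–8 kDa PEG on this sort of bead. The required mass concentration can then rise about 40–50-fold, well beyond simple scaling. Our reference was itself measured with 8 kDa PEG, so it already includes any effect of short chains meeting the grafted layer.

Using a 300 mg/mL stock, we will prepare triplicate tubes at final concentrations of 0, 60, 70, 80, 90, 100, 110 and 120 mg/mL. A tube will count as positive if it shows bulk separation and sediment while the blank remains uniform, using the same observation time as the original record.

Onset will be reported as the interval between the highest negative and lowest positive doses. A shift of more than one dose step will prompt a repeat with fresh polymer stock. If onset is not bracketed, we will extend the series. Positive samples will be diluted below onset to confirm reversibility.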